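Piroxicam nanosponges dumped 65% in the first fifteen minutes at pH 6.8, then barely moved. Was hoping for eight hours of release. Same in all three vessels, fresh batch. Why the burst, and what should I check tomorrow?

The burst is most likely piroxicam sitting on or near the particle surface. It is largely ionised at pH 6.8, so exposed drug dissolves readily. Even properly complexed drug can come out quickly, because dilution favours dissociation and small particles offer a very short diffusion path. Three matching vessels point to the formulation or a systematic method error.

Tomorrow I'd run these checks:

- Rinse a weighed portion briefly with cold, slightly acidified water followed by a quick ethanol wash, assay the washings and repeat the release. If the burst shrinks and a slow phase appears, add a wash or load less drug. Ethanol can strip bound drug too, so keep contact to seconds.
- Run plain piroxicam and a physical mixture at the same dose. If the mixture matches your batch, loading has achieved little. DSC or powder diffraction will show whether crystals remain.
- Extract fresh powder and the residue from a run with methanol until no more drug comes out. If the missing 35% is in the residue, it is trapped or bound at equilibrium, and fresh buffer will release more in the latter case. If it isn't there, you probably overestimated the content and the burst is really close to 100%.
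- Compare a filtered sample with a hard-spun one, and pass a standard through the filter. Fine particles can inflate readings, while adsorption lowers them. Make the standards in the same buffer, as the spectrum depends on pH.

Add samples at 2, 5 and 10 minutes, and leave one vessel overnight to see whether the plateau is real.

If washed material still bursts, this carrier alone is unlikely to give eight hours. A different crosslinking ratio may help, but the more dependable route is a matrix tablet with 20 to 30% HPMC K4M, or an ethylcellulose coating. Be wary of switching to a dialysis bag, since the membrane itself can make fast release look sustained.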